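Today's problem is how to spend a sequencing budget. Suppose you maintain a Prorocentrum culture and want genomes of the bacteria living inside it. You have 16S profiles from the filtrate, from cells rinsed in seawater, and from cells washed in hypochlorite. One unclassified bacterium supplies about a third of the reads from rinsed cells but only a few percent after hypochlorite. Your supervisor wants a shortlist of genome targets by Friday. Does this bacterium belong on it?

Keep it on the shortlist. If you select only what survives bleach, you may discard the very organism you want. A true internal resident can fall this far, perhaps because bleach damages DNA inside the host, or because the bacterium has a plentiful extracellular stage. The evidence is thin and neither explanation is established, so you have to check your own culture.

For Friday, give both percentages and write "closely associated, location unresolved," supporting the association by comparing rinsed cells with filtrate. Add that ordinary surface attachment would also explain the drop.

Before spending the money, place the sequence in a phylogenetic tree. Membership of an obligately intracellular group favors replication inside a host. Then use 18S sequencing to see whether another eukaryote in the flask could be that host.

Most importantly, look. Use taxon-specific fluorescence in situ hybridization with an antisense control, and inspect confocal stacks in orthogonal views to distinguish interior from wall. Examine many cells, since most may be empty. Let those images decide whether you buy the genome.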